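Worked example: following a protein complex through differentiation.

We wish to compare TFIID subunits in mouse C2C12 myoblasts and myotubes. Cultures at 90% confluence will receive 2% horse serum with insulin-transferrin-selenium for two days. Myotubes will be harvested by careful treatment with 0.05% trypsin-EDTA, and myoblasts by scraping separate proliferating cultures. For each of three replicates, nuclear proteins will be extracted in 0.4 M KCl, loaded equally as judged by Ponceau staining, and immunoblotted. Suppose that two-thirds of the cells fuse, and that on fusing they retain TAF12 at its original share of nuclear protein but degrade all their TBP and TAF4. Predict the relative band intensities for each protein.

If I harvested the whole differentiated dish, the unfused third would still contain TBP and TAF4, so I would expect those bands at about a third of the myoblast level, assuming similar protein per nucleus. The harvest is meant to be selective, though, so I need to know what reaches the tube.

Suppose I saw substantial TBP in the myotube lane, with even Ponceau staining and agreeing replicates, and wrongly concluded that myotubes keep it. Ponceau cannot tell me whose nuclei I loaded, so I would trace the error back to unfused cells detaching with the myotubes. How likely is that? Large myotubes lift quickly in dilute trypsin, while mononuclear reserve cells stay attached longer, which is why careful trypsinization separates them. If I recovered all the myotubes and, as a rough allowance, a tenth of the unfused cells, the latter would supply about 5% of the nuclei. Even a band at 20% of the myoblast level would require half of them to detach. That would take overdigestion or hard rinsing, and a look at the remaining cell layer would reveal it.

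I also wonder whether trypsin, used on only one sample, could destroy the proteins and make TAF12 appear lost too. It acts outside intact cells, however, and ordinary quenching, washing and protease inhibitors leave little activity by the time the nuclei are extracted.

I therefore predict a myotube-to-myoblast ratio of about 1 for TAF12, since its share of nuclear protein is unchanged and loading is equal. TBP and TAF4 should be strong in myoblasts and absent or faint in myotubes, roughly a tenth of the myoblast signal or less. That is well below one-third because most unfused cells stay on the dish.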